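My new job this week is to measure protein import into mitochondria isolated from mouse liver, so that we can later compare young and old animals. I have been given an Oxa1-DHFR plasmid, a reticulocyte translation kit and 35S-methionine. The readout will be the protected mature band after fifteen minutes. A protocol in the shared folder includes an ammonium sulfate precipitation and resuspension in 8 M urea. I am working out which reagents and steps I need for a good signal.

This construct carries a strong presequence and will be made in lysate, where it can recruit helpers such as TOMM34. Precipitating and denaturing it probably strips those away, which can cost more import than unfolding DHFR gains. My default is therefore to add the undiluted translation directly to warm, energised mitochondria and mix immediately. That reasoning rests on yeast mitochondria, so I should check it in liver. I will split one translation, treat half, and import both for fifteen minutes. Urea stays only if it increases the absolute protected signal.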